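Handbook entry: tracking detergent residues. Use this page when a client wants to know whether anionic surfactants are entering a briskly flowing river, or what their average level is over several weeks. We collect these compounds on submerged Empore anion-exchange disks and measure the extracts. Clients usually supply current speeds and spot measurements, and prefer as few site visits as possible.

1. Limit bare disks to screening for one to four days. Around day seven they can start losing integrity, so saving visits risks disks you can barely process.
2. Add a 0.2 µm polyethersulfone membrane for longer jobs. Calibrate with it fitted, because it slows uptake.
3. Schedule replacement before the fastest compound reaches half its equilibrium load. This can take only six days even under a membrane, and overstaying biases averages low.
4. Check surfactant recovery and try spare disks locally, since these timings come from herbicide sampling under narrow conditions.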